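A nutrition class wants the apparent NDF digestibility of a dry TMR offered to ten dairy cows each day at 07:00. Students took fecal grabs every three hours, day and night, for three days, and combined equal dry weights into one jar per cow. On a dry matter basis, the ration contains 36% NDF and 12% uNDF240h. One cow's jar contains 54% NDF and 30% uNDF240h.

Question 1. When can collection time distort this kind of estimate?

It can when grabs represent only part of the day. With once-daily morning feeding, fecal uNDF240h and calculated digestibility tend to run low at 0–4 hours and peak near 12.

Question 2. Does that apply to these jars?

No. Each jar covers the whole daily cycle evenly, so the ordinary calculation stands.

Question 3. What is this cow's NDF digestibility?

Multiply the diet-to-feces marker ratio by the feces-to-diet NDF ratio, and subtract from one: 100 × [1 − (12/30) × (54/36)] = 40%.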